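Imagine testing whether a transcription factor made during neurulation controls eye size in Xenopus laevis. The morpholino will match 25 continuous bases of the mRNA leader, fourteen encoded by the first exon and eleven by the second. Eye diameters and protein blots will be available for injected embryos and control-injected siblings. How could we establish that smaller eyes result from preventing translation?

Follow the message from its origin. Before splicing, an intron separates the target into two short pieces. Neither looks sufficient, but pairing of around 12 consecutive bases can cause that intron's retention in this species. The evidence is sparse and supplies neither a frequency nor a minimum length.

Two routes could thus produce the same weak blot, and only one changes RNA structure. Accordingly, map the genomic target and perform RT-PCR across the intron at the eye-scoring dose, adding an intronic primer if it is long. If exon 2 is internal, test its skipping with flanking primers.

An intron-containing signal is the sum of genomic DNA, ordinary precursor and induced retention. DNase removes the first, as verified by omitting reverse transcriptase. Siblings estimate the second. Only an excess supports the third, and that product should be sequenced.

Decay can shrink this excess, so also quantify normal message against a reference, remembering that its loss alone has several explanations. Confirm small eyes with a non-overlapping oligo and assess paralogue splicing.

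If the excess is real, interpret the eyes as the effect of a splice blocker that may additionally prevent translation.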